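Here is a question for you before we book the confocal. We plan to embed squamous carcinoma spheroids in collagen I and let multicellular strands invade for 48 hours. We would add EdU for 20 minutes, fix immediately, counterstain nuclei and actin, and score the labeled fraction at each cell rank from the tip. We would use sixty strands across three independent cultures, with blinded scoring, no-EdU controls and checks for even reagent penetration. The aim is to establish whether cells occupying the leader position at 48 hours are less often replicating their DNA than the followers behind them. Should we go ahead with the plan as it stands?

Let's start with what we need for a lower labeled fraction at the tip to mean less replication there. EdU must mark cells in S phase, reach every rank comparably, and be scored in cells that occupied roughly the same position during the pulse.

Position looks like the most vulnerable link, because leaders and followers can swap. Suppose a cell replicates its DNA at the tip and then drops back. We would score it as a labeled follower and make the leaders look quiet. But that requires frequent exchange between labeling and fixation, and cells in collagen typically move only a few micrometers in 20 minutes, with swaps unfolding over hours. Fixing immediately leaves little room for that error. Cells might still preferentially reach the front while in G1, but that would be an explanation for the difference we are asking about. We are making no claim that leading causes arrest.

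Next we can consider access. Tip cells are the most exposed, so poor penetration would tend to underlabel followers and hide the predicted difference, and our penetration checks address it anyway. Twenty minutes is normally enough to label replicating carcinoma cells. The no-EdU controls establish background, while nuclear and actin staining in confocal stacks lets us assign ranks, with blinding limiting biased calls.

That leaves numbers. Sixty strands give us about sixty leaders. If, for illustration, 30 percent were labeled, the binomial standard error would be about six percentage points, and somewhat more with variation between cultures. We could resolve a large deficit, though a null result would not exclude a small one. Comparing leaders with followers within each of the three cultures will show whether the effect repeats.

We should book the confocal and go ahead as planned. The risk of this design misleading us about replication in cells occupying the leader position at 48 hours is low.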